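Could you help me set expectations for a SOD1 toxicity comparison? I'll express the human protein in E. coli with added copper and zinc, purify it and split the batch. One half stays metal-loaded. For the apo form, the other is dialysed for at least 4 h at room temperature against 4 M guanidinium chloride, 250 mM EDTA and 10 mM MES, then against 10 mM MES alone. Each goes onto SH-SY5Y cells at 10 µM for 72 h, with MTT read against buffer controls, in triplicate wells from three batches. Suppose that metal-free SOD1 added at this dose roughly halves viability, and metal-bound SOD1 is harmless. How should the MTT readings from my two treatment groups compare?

I start from what MTT measures, which is the cells' total capacity to reduce the dye. Active SOD1 could suppress any reduction mediated by extracellular superoxide, but most formazan forms inside cells, so I expect little distortion in the metal-loaded wells.

Next I wonder whether the apo half will really be metal-free. To erase the contrast, a large share of its sites would have to retain or regain zinc. Unfolding in 4 M guanidinium with 250 mM EDTA is a harsh treatment that should remove most of the metal. Clean MES should supply only traces relative to a concentrated protein stock, so I would expect modest rebinding at most. A metal assay would confirm that.

Then I ask what I would see if the apo protein were harmless. Leftover EDTA could still lower the signal, and only this half encounters it. One thousandfold dialysis leaves about 250 µM, or 25 µM after an illustrative tenfold dilution into medium, which could deprive cells of zinc. A second equilibrated change brings that down to tens of nanomolar, and guanidinium becomes negligible too. With the usual several changes, I would not expect free carryover to matter, and the final dialysate makes a suitable buffer control.

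On your supposition, I expect the apo wells to read about 50% of the buffer control after blank subtraction, and the metal-loaded wells about 100%. That is a roughly twofold difference, although MTT alone will not say how the apo protein causes it.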